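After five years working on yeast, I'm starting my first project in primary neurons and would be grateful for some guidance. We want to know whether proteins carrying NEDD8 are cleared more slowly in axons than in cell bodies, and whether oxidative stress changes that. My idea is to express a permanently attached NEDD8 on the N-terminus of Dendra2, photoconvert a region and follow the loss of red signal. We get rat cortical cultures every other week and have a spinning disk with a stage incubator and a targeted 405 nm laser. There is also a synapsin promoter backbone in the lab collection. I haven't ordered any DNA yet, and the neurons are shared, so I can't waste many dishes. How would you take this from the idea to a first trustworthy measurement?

I'd start by establishing that you can separate degradation from movement. Soluble Dendra2 diffuses out of a short axon segment in seconds to minutes, which would look like clearance. Convert the whole neuron, tiling if necessary, then measure each compartment. Exchange can still mask differences, so local rates may eventually need long axons in microfluidic chambers.

Order synapsin-driven NEDD8-Dendra2, with NEDD8 ending before its terminal diglycine to prevent cleavage, and a matched Dendra2 control. Include a spacer of about eight residues that doesn't recreate the diglycine. NEDD8 joined directly to GFP's N-terminus leaves it nearly dark in mammalian cells, and Dendra2 might be affected too. This models attached NEDD8, though it may behave differently from a lysine conjugate.

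- Use HEK293 cells first, with a CMV version if needed, to confirm an intact fusion by blot and find gentle conversion settings. Accumulate the fusion with 10 µM TAK-243 for 2 to 3 hours and compare fluorescence per band intensity with Dendra2 alone. If it is severalfold dimmer, change the spacer.
- With your first neurons, transfect sparsely at 5 to 7 days in vitro and image around day 10 to 12, using two glass-bottom dishes per construct. Confirm usable brightness here too. Image every 10 minutes for the first hour, since turnover may be fast, then every 30 to 60 minutes up to 12 hours, and estimate bleaching by taking the same number of frames rapidly.
- With the second prep, check that 100 nM bortezomib slows the loss, and titrate 10 to 100 µM fresh peroxide in antioxidant-free medium, rejecting doses that bead axons.
- Then compare background-subtracted decay rates across three independent preps, with about ten neurons per condition in each.

Keep 488 nm exposure low because it can also convert Dendra2. Save conditioned medium to return after transfection, as neurons dislike complete medium changes.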